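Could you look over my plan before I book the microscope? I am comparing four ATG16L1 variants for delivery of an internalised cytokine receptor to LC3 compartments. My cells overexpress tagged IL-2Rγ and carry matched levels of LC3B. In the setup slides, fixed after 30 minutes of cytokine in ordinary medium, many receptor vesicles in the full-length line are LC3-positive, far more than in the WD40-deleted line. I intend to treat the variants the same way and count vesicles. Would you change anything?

The overlap on a slide reflects how often receptor arrives at an LC3 compartment and how long it stays. When the stay is very short, all genotypes look nearly negative. That is the likely trouble with IL-10RB, for which bafilomycin A1 pretreatment is needed to expose the WD40-dependent signal.

Your full-length cells already show plentiful overlap in ordinary medium, and your deletion line is clearly lower. There is no hidden signal to recover, so go ahead with cytokine alone. Adding the drug would only bring extra autophagosomes and more chance coincidences.

Run all four variants alongside both controls, using the same 30-minute endpoint, fixation and imaging settings. In each cell, count the receptor vesicles and find the proportion that carry LC3. Keep the total count as a separate result, because a variant could alter vesicle numbers as well. Shift one channel to see how much overlap is accidental.

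Then score each line as (variant − deletion)/(full-length − deletion). Repeat on independent days, use only runs in which the controls separate, and treat differences smaller than the day-to-day scatter as unresolved.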